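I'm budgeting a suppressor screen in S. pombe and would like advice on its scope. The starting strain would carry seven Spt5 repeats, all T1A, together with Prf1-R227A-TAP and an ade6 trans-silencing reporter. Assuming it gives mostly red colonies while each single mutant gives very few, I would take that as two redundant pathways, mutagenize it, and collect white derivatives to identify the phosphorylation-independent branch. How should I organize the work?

First rebuild the double mutant with all eighteen Spt5 repeats, because your evidence for a second branch depends on array length. Shortening is an additional mutation that makes these alleles synergize, although it looks harmless alone. At native length the double resembles the singles. Your screen could therefore spend months recovering suppressors of a defect that requires the truncation.

Synthesize the fully substituted array and put it at the endogenous locus. At both lengths, compare the unsubstituted control, each single and the double, and include tagged wild-type Prf1 with each array to reveal tag effects. The short, unsubstituted array with R227A will tell you whether T1A is even needed for the synergy.

Count about 1,000 cells' worth of colonies per genotype in three or four replicates, with uncertainty estimates. For single frequencies a and b over negligible background, compare the double with max(a, b) for epistasis and a + b − ab for independence.

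Hold the screening budget for now. When the synergy vanishes at native length, drop the two-branch rationale, and screen only if you want to study the effects of shortening itself.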